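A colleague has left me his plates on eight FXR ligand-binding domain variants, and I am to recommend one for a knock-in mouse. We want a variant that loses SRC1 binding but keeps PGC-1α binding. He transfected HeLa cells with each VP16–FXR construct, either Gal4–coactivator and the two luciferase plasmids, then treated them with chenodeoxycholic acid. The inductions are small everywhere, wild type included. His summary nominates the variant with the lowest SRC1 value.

A mouse is a lot to stake on differences between nearly flat signals. I cannot identify a loss until wild type responds, and I cannot claim that PGC-1α binding survives without seeing it. His recipe omits RXR, presumably because Gal4 already binds the promoter. In HeLa cells, however, that omission can conceal bile acid-driven recruitment of both coactivators. Switching to obeticholic acid would not be a safe fix, as PGC-1α can stay silent even then.

My first job is to get wild type working. I will keep his mix and titrate plain RXRα expression plasmid from zero to beyond 5 ng per well of a 96-well plate, at constant total DNA, with vehicle and both agonists. Each mix supplies its own vehicle firefly/Renilla denominator. The least RXR that gives convincing, repeatable induction then goes into every variant's transfection. Empty VP16 plus RXR will tell me whether the signal needs FXR.

For variants that lose signal, I will also pair Gal4–RXR with their VP16 fusions to measure dimerization. I will nominate one only if it still dimerizes and recruits PGC-1α while failing with SRC1.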